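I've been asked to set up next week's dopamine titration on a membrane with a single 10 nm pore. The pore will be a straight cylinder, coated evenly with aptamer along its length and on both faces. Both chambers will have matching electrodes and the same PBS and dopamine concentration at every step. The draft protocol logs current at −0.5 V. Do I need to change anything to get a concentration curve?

Polarity would matter with a tapered 10 nm quartz pipette. Those rectify, and their dopamine response shows up in the smaller current at positive bias, so reading only the negative side can miss it.

My pore, though, is identical from either end, and so are the solutions. Reversing the voltage simply reverses the current, leaving no low-current branch to choose. Any binding signal will be the same fraction either way. I'll keep −0.5 V, record blanks, and plot the change in current divided by the blank current against concentration.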